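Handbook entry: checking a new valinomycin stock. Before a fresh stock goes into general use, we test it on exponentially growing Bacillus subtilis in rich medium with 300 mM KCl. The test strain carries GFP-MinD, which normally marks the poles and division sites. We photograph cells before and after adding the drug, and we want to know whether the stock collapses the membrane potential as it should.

Score loss of the normal pattern, as usual.

1. Confirm the reporter. Expecting dispersal is misleading with MurG, which apparently binds without the potential and follows fluid membrane domains into large foci when valinomycin clusters them. This strain reports MinD, which needs the potential for normal binding, so delocalization is the right expectation.
2. Split a culture at an OD600 near 0.3. Give one part about 10 µg/mL valinomycin and the other solvent alone. Keep the KCl in both, because the drug needs high potassium and the control must match.
3. Image after 10 and 30 minutes. Leave out cells that have lost phase density, since lysis also destroys the pattern.
4. Count the cells that have lost their polar and septal signal. Both diffuse and irregularly spotty cells count, because MinD can detach or cluster.
5. Run the usual DiSC3(5) measurement alongside, since it reports the potential independently.

Accept the stock if both readouts show depolarization and the control stays normal.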